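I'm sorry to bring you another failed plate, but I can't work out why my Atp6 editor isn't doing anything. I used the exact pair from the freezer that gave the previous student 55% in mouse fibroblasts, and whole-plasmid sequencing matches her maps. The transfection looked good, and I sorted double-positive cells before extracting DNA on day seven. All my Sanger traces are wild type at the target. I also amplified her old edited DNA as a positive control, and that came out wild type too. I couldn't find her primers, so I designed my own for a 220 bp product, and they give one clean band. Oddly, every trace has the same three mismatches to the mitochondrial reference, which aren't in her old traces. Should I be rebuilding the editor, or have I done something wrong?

Don't rebuild it. Your primers are most likely amplifying a NUMT, a nuclear copy of mitochondrial sequence. The known edited DNA reading wild type points to the assay, and the three consistent mismatches suggest you're reading a different template. Mice carry nearly identical nuclear copies of parts of their mtDNA, so one clean band doesn't exclude this. Your editing may well have worked.

1. Search your read, including the three mismatches, against the mouse genome with BLAST or BLAT. A perfect nuclear match would all but settle it. Check both primers against the mitochondrial reference too, since a mismatch near a 3' end could explain why the far more abundant mtDNA lost out.

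2. Redesign the primers against your strain's mtDNA and check them with Primer-BLAST. Put their 3' ends on bases that differ from the nuclear copies, or place one outside the copied region. Aim for 400 to 700 bp, with the target at least 100 bases from the sequencing primer. Her old traces will show roughly where her amplicon lay.

3. Test the new pair on her edited DNA, untreated cells and your existing day-seven DNA, using about 1 to 10 ng and 25 to 30 cycles. The three mismatches should disappear, and her sample should show roughly 55% editing. You can quantify the mixed peak with EditR.

4. If the mismatches persist, amplify several kilobases of mtDNA with primers outside the NUMT and sequence that with an internal primer. If the search finds no nuclear match, or your water control gives a band, suspect contaminating template and repeat with fresh reagents.

Only if her control reads correctly and yours stays wild type would I revisit the experiment, starting with a blot for both editor halves and a check that your cells match the TALE binding sites. Keep your DNA, because you probably just need a new PCR.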